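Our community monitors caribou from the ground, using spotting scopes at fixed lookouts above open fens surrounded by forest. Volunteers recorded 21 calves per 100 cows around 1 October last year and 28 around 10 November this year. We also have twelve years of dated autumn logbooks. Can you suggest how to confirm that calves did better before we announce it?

Start by estimating what those extra 40 days do. Your lookouts sample only animals in the open, and mothers may join them late, so ratios can rise even as calves die. Check this untested possibility against your logbooks by fitting ratio against day and year, separately for growth and decline, provided dates have not drifted steadily. Subtract 40 times the daily slope from your seven-calf gain. Redo this at each confidence limit, significant or not, and include sampling error. Announce an improvement only if the whole range stays above zero.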